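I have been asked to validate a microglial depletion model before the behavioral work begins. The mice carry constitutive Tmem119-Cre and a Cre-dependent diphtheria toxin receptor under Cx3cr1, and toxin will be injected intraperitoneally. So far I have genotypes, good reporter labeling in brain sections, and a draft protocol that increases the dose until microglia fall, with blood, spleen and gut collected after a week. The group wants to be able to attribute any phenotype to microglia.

Both drivers are also active in adult lung interstitial macrophages, and lung is missing from the draft. I should expect those cells to disappear at something like a tenth of the dose that reduces microglia. They can also return within a week, so simply adding lung to the final harvest could falsely reassure me.

I will first screen both genes across organs, favoring cells with current Cre protein and strong Cx3cr1 activity. Reporter labeling records history and overpredicts killing.

Next I will give single doses of 0, 50, 150 and 500 ng per mouse, with toxin-treated littermates lacking the receptor as controls. Brain, lung and other candidates come out together on days 1, 3 and 7, and during the behavioral window. I need absolute counts, with interstitial macrophages separated from the abundant alveolar ones.

If no dose is selective for microglia, the main experiment gets a low-dose group with verified lung depletion and intact microglia throughout testing. The dose gap is approximate and rests on one cross, so my pilot must establish it for our toxin lot.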